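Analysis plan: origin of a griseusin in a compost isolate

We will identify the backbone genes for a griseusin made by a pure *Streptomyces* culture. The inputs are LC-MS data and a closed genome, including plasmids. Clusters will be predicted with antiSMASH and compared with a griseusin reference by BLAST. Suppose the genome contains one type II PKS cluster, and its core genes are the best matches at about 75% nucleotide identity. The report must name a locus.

We will take the best match as the backbone source.

Moderate identity calls for care when several type II PKS clusters compete within a *Streptomyces* genome. The producer can then have the poorer score on each core gene, with a structural relative's cluster appearing only among its rival's top hits. Because laboratories report differing results, such a genome would warrant checking which candidate's expression follows production, beginning with the one that combines a minimal PKS with the distinctive decoration genes.

This genome offers just one candidate. A griseusin backbone requires a type II PKS, the closed assembly leaves no gap or plasmid in which another could be missed, and the pure culture excludes a second organism. The moderate score therefore gives no reason to look elsewhere, and an expression comparison would have no candidates to separate.

We will annotate the ketosynthase, chain length factor and acyl carrier protein, describe the neighboring genes, and tabulate identity and coverage against the reference. The report will assign the griseusin backbone to this locus on the strength of its similarity and its being the sole type II PKS present.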